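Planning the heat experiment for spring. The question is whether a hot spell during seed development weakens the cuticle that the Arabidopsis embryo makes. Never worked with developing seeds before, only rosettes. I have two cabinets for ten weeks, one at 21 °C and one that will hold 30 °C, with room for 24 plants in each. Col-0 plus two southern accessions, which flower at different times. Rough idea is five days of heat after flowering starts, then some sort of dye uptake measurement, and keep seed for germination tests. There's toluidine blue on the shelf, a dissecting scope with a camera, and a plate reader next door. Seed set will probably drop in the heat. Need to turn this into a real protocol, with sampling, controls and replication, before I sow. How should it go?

1. Raise plants elsewhere until bolting, staggering sowings to synchronise flowering. Check whether the southern accessions need vernalisation.
2. Put eight plants per accession in each cabinet at 21 °C. Tag opening flowers, then three days later, safely past fertilisation, switch one cabinet to 30 °C for five days. Water generously.
3. Dissect fully expanded, still green embryos, since even normal ones only begin excluding dye around mid torpedo. Heat speeds development, so match stages. Practise beforehand, staining an age series per accession.
4. Stain 15 to 20 embryos per plant in 0.05% toluidine blue with 0.4% Tween 20 for one minute, including scratched positive controls. Rinse five times, photograph and score blind, treating plants as replicates. Imaging beats the plate reader for samples this small.
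5. Leave spare tagged siliques to ripen for germination and seedling staining, after equal storage. Seedlings are only supporting evidence, as their leaks can arise after germination.
6. Repeat with cabinets swapped, ripening the first batch elsewhere to fit ten weeks.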